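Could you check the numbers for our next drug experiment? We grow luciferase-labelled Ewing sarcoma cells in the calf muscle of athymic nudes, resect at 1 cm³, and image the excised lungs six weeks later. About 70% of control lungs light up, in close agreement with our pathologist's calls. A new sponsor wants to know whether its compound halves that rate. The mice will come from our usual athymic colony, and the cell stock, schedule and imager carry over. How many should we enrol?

Enrol about 35 mice per arm and keep ex vivo luminescence as your primary endpoint.

An old luminescent fraction becomes unsafe to reuse when the host strain changes. A host that grows the tumor more slowly may develop metastases just as often, yet leave them too small to image, and the study must then be scored and powered on histology. Your mice come from the same colony in which imaging already agrees with pathology, so your 70% is a reasonable planning figure.

1. Set the control incidence at a = 0.70 and the treated incidence at b = 0.35. Their mean is m = 0.525.

2. For 80% power at two-sided 5% significance, calculate the number per arm as n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². This gives 31 evaluable mice.

3. Allow for failed engraftment and surgical losses using your own records. If you lose about one in ten, enrol 35 per arm.

4. Randomize mice to compound or vehicle, resect at 1 cm³, and record the time to surgery as usual.

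5. Collect the lungs six weeks later. Keep your established luciferin dose, timing, exposure and positivity threshold, and have the images scored blind.

6. Compare the proportions of positive mice, and report the difference with its confidence interval.

The evidence on how strain affects detection is thin, and results differ between laboratories, so your own validation is the best guide. Check that the concurrent controls reach surgery and light up about as they normally do. There is no reason here to add a strain pilot or replace a readout that works.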